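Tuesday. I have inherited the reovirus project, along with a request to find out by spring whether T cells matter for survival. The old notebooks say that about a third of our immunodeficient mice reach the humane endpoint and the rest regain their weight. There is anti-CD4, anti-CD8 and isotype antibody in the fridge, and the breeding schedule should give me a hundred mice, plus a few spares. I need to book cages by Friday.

The obvious move is to give both antibodies and split them later if anything happens. But what would I conclude from matching curves? If one subset normally keeps the other from damaging tissue, removing both takes away the damage along with the restraint. I could abandon a real effect.

So I need the single depletions immediately: 25 mice each on isotype, anti-CD4, anti-CD8 and both, all at once. That should detect survival collapsing to a fifth. A drop to two fifths would need about three times as many, so I must treat wide intervals as unresolved.

I'll run three log-rank tests against isotype at 0.05/3, then corrected tests of double against single depletion. The spares will show whether the right cells, and only those, have left the infected tissue.

Could mice survive without really recovering? Yes, so I'll continue antibodies and daily weighing for three weeks, then measure virus, remembering that I'm sampling survivors.

I shouldn't assume a reversal, since findings differ between labs. Plotting survival, weight and late virus for all four groups will show what happens here.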